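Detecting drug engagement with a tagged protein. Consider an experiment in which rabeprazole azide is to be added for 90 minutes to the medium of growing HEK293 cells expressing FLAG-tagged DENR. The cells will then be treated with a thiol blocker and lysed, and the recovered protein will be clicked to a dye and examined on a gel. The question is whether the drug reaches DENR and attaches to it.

The fluorescent band in this experiment comes from conjugate formed inside living cells. With purified DENR–MCTS1, uncapped reactions give poor bands, and N-ethylmaleimide (NEM) can usefully accompany the probe. That benefit has not been demonstrated for co-treatment of cultures, where the conventional sequence already works after either 15 or 90 minutes of labelling. The plan therefore needs no rearranging. Complete the probe incubation, block with 100 mM NEM, and then lyse, recover and click the protein, running it under non-reducing conditions beside a vehicle control.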